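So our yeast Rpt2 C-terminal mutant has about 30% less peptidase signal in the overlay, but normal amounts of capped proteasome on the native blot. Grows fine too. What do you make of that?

That looks like a mild gating defect. The Rpt2 tail helps open the core particle's gate, while the remaining tails can keep the regulatory particle attached, so you get normal capping with slower peptide entry. Normal growth fits too, because unstressed yeast have proteasome capacity to spare.

Overlays are only semiquantitative, though, so I'd firm up the 30% before quoting it:

- Repeat the overlay, then add 0.02% SDS to open the gate artificially. If the capped bands catch up with wild type, gating is the likely explanation. If the gap persists, check loading first, then core maturation.
- Normalize each band's activity to its core subunit signal across three independent cultures. Score singly and doubly capped species separately, since a shift between them can change activity.
- Measure initial rates in a plate reader with 100 µM Suc-LLVY-AMC, 1 mM ATP and 5 mM MgCl2 at 30°C, subtracting a proteasome inhibitor control.

If gating is central to your story, the best follow-up is to cross in the open-gate α3 N-terminal deletion, which should largely erase the difference between mutant and wild-type Rpt2. Spotting at 37°C or on canavanine in arginine-free medium may also reveal a phenotype, provided the strain is CAN1 for the latter. Otherwise, I'd describe it as normally capped with modestly reduced peptidase activity and carry on.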